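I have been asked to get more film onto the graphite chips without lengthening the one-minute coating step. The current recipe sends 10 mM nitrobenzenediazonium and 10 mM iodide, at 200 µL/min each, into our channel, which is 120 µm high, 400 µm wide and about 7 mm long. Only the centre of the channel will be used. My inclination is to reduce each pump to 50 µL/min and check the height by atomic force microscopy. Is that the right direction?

I need to check where the reduction ends. Slowing backfires in short runs when it goes down to something like 10 µL/min, which leaves just a monolayer, as very fast flow does. My change stops at 50 µL/min, the intermediate setting, and between 200 and 50 the mid-channel film gets thicker as flow falls. So the ordinary reasoning holds. I won't promise 2 nm, since that takes about five minutes. I'll set both pumps to 50 µL/min, keep the one-minute step, and measure across a scratch on the centreline halfway along.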